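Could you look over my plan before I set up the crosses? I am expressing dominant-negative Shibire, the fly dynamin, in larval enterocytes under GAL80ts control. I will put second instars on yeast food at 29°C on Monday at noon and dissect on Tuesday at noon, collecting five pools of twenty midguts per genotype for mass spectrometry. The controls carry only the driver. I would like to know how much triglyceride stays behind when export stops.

Dissect after about 6 hours at 29°C. Retention under this block is transient: droplets rise within 3 hours, are abundant by 6 and have largely receded by 24, perhaps because uptake eventually fails too. Tuesday's samples could therefore show unchanged or lowered triglyceride. Grow the larvae almost to harvest stage at 18°C, then transfer them to prewarmed food, staggering all pools, including controls, to equalise induction time. The exact peak is not established, so stain siblings with Nile red at harvest. If loading looks weak, try earlier times before later ones.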